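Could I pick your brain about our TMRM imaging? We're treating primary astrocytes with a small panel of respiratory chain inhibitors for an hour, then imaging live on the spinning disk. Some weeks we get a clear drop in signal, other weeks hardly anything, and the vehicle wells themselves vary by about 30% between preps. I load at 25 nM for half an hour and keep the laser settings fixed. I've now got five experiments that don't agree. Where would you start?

I'd start with dye equilibration. Thirty minutes at 25 nM may leave astrocytes still loading, so small differences in timing or temperature change the signal, and washing the dye out adds drift. Load at 10 to 20 nM for 45 to 60 minutes at 37°C, confirm a plateau, and keep that concentration in every solution, including the drug additions. The lower dose also helps avoid quenching, which can mask depolarisation.

My next suspect is that the astrocytes are defending their potential. They are glycolytic enough to run ATP synthase backwards when respiration is blocked, and this capacity can vary with culture age and feeding. Standardise days in vitro, confluence, time since feeding and imaging glucose. If adding about 2 µM oligomycin collapses the signal in inhibited cells, the inhibitors were working and the cells were compensating.

Third, astrocytes can pump TMRM out through multidrug transporters. If 20 µM verapamil clearly brightens vehicle wells, consider including it throughout.

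To separate these, run one time course. Image the same fields every minute or two at low power, recording ten minutes of baseline, an hour with vehicle or 1 µM antimycin A, then oligomycin, and finally 2 to 5 µM FCCP. Drifting vehicle wells point to loading or illumination, while a stable signal that falls only after oligomycin points to compensation. If antimycin plus oligomycin does little but FCCP works, replace your inhibitor stocks.

A 30% difference in raw intensity between preps is unremarkable, even with fixed laser settings. Scale each cell's signal so that its baseline is 100% and its FCCP value is zero, and treat each prep as one replicate. It's also worth normalising your five experiments to their own vehicle wells and checking whether the weak weeks share a culture age or feeding schedule.

If the responses remain small, oxygen consumption is a more direct measure of these inhibitors.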